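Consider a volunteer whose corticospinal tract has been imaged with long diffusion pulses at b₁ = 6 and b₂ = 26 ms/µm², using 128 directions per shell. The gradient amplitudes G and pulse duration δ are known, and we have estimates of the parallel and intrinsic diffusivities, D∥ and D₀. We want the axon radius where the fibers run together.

Cylinders attenuate perpendicular signal by exp(−κr⁴), where κ = 7γ²G²δ/(48D₀). Projecting onto harmonic orders zero and two gives the spherical mean and variance:

SM ∝ exp(−κr⁴)/√b

SV ∝ exp(−κr⁴)(2bD∥ − 3)/b^(3/2)

Divide out each nonexponential factor to obtain y. Taking shell ratios removes the constants, so r⁴ = ln(y₁/y₂)/(κ₂ − κ₁).

Compute both versions, since one axonal compartment demands equality, which repeatability never tests. Isotropic somas vanish from SV, but imperfectly isotropic glial processes can inflate both radii, typically SM's more. If disagreement outlasts noise and diffusivity checks, report both as effective radii.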